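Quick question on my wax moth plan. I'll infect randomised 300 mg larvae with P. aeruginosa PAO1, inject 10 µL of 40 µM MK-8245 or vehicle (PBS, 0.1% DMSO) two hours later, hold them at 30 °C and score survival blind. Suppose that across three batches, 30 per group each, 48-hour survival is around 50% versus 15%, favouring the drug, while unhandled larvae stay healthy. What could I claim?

Survival reflects the combined effects of bacterial growth, bacterial damage, host defences and injection injury. If the drug did nothing, both infected groups should die at about the same rate, since they receive the same infection, second puncture, volume and solvent. You would instead have about 45 of 90 alive against 13 or 14 of 90, a gain of 35 percentage points with a rough 95% interval of 22 to 48.

Your unhandled larvae do not control for injection injury, so some deaths could be procedural. However, that injury is shared by both arms and would have to fall very unevenly across three randomised batches to create this gap. Drug toxicity would tend to hide a benefit. Uninfected larvae given vehicle or drug would document tolerability, but their absence does not undo the comparison.

The real limit is that different kinds of protection give the same readout. You are delivering 0.4 nmol per larva, roughly 0.6 mg/kg, or about 1.3 µM averaged over the body and perhaps a few micromolar in haemolymph. Any bacterial effect seen at 40 µM in culture therefore cannot be assumed to operate here. MK-8245 is also a potent stearoyl-CoA desaturase inhibitor, and insects have related enzymes, so an effect on the host is plausible. Reduced virulence, slower bacterial growth and better host tolerance could each give your result.

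You could claim that a single dose of MK-8245, given two hours after PAO1 infection, improved 48-hour survival of wax moth larvae at 30 °C from about 15% to 50% relative to vehicle. That claim stands on this design. Attributing it to a particular mechanism would need bacterial counts and tests with mutants in the proposed target, and longer follow-up would show whether death was prevented or only delayed.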